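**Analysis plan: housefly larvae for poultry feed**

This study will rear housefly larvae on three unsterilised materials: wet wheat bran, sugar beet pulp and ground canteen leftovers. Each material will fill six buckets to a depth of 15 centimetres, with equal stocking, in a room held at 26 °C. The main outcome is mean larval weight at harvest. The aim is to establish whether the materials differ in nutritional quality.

Core temperature should be recorded in every bucket throughout rearing, and examined before any weight difference is credited to nutrition. Moist materials in bulk warm up on their own timetables. Buckets sharing a room may separate by some 20 °C and come together again, so neither the room setting nor a harvest reading shows that conditions were equal.

1. **Collect the histories.** We will install core loggers at filling and record hourly. Each day we will measure pH and edge temperature and note where larvae congregate, since they may not experience the core temperature.
2. **Measure growth.** We will weigh a sample from each bucket daily and express growth in percent per day as 100 × ln(later weight / earlier weight) / days elapsed. Survivors will be counted at harvest.
3. **Compare the curves.** Temperature, pH and growth will share one time axis. We will summarise peak height, timing and duration, and test the material-by-time interaction in a repeated-measures model with bucket as the unit.
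4. **Assess exposure.** We will calculate hours above 35, 40 and 45 °C and check whether growth slowed during or after hot periods. These cut-offs are descriptive, because tolerance limits measured in air do not define safe core temperatures.
5. **Choose the interpretation.** If histories remain similar, temperature is an unlikely explanation for weight differences. If they diverge, we will report the combined effect of each material and the environment it produced. We will not rely on covariate adjustment when a single material runs hot. Any bucket with only a final reading will be listed as having unknown earlier temperatures.
6. **Test heat if needed.** Each material will be repeated with and without cooling at constant ration, moisture and density. Provided the cooled curves match, a reduced weight gap will count as evidence that heat contributed.

The size of any effect on housefly weight is uncertain, and the last step is how we would estimate it. Conclusions will apply to this batch size, depth and aeration.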